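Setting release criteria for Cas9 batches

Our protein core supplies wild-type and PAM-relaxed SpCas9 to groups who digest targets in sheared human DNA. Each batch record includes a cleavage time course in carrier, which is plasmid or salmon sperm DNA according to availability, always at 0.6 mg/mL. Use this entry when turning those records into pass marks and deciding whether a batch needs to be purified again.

Set separate pass marks for each carrier, covering both yield and speed.

1. Sort records by carrier, because sheared genomic DNA can inhibit far more than plasmid, weight for weight.
2. Titrate each carrier against a trusted batch and adopt a dose giving measurable cleavage. Concentrated salmon DNA can make good relaxed enzyme look dead.
3. Specify unnormalized amplitude alongside rate, since wild-type can pass on speed while leaving most target intact.
4. Verify with the users' DNA before promising performance, because salmon values may not carry over.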